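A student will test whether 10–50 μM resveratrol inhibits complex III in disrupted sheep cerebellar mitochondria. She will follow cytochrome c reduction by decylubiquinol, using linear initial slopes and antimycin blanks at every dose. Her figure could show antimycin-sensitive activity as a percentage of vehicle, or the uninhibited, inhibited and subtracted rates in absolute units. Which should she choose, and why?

Model answer: Substrate exhaustion is not a concern, because she uses linear initial slopes. The weakness is that activity is inferred from two measurements, both open to the test compound's own chemistry. Their difference isolates an enzyme only if the background is equal in each, and competition for substrates can remove that equality.

Here the redox-active compound is resveratrol, which probably provides a nonspecific route for electrons. It can raise the insensitive rate without changing the total, so even matched subtraction can suggest unproven inhibition. For example, totals and blanks of 80 and 20, or of 60 and 0, both give 60, and a percentage cannot tell them apart.

She should choose the second figure, with confidence intervals for each rate's change from its own preparation's vehicle. A reduced total with a constant blank supports inhibition. An increased blank with a constant total suggests interference, provided the total's interval is narrow. As a side reaction could also mask true inhibition, she should confirm any claim about catalysis by oxygen consumption.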